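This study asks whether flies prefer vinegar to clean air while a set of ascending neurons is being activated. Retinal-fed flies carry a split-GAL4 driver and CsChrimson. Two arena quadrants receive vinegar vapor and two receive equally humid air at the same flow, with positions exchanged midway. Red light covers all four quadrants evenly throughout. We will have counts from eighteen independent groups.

Zero is an unsafe reference when flies choose between lit and dark quadrants, because empty split-GAL4 flies carrying the effector can favor red light themselves. Valence then requires comparison with that matched control. Here every quadrant is equally lit, so light attraction cannot favor either choice, and zero represents no odor preference.

We will calculate (flies in vinegar − flies in air) / total, average both arrangements within each group, and run a two-sided one-sample t-test against zero. We will report the mean and its 95% confidence interval as vinegar preference during stimulation.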